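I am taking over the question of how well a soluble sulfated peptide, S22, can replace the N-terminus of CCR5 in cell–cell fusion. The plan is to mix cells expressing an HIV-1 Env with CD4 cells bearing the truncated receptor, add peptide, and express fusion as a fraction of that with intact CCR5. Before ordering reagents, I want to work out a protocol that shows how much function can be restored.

A quick coculture at 37°C could make me call rescue weak when the peptide can do much more. There is at least one Env for which a cool hold with S22 lifts fusion severalfold, close to the intact-receptor level. Pairing the cells first would not protect me from that mistake, since adding peptide for the closing 30 minutes works about as well as omitting the hold. Perhaps loading peptide onto Env is slow, but that is only a guess.

I therefore need 200 μM S22 in the medium as the cells meet, then 2 h at 27°C and 2 h at 37°C without removing it. I will report the result as rescue under that schedule, because it does not measure efficiency at body temperature.

My Env might gain less, as another reportedly reaches around half the intact level with no hold. I will run a direct 37°C plate at the same dose, with no-peptide wells on both plates. A clear increase in peptide-dependent fusion keeps the hold in my protocol, and otherwise I drop it.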